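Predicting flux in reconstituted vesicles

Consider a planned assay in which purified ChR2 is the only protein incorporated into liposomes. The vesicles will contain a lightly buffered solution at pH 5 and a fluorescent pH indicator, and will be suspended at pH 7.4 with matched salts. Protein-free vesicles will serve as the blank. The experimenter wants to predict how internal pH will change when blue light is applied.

Internal pH should rise as protons leave down their gradient. ChR2 does produce the opposite change in HEK293T lysosomes, but that acidification requires an active V-ATPase. These liposomes contain only the channel, so there is no pump to drive protons inward, and ordinary reasoning about passive transport applies.

Record a baseline, illuminate both preparations equally and convert the indicator signal to pH with a calibration curve. Subtract the blank's drift to allow for background leakage, and interpret the additional rise as proton efflux through ChR2.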